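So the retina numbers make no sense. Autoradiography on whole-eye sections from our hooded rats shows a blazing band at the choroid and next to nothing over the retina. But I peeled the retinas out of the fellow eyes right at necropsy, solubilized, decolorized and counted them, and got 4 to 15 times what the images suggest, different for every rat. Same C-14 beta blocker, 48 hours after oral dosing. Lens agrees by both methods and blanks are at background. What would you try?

I'd suspect RPE-choroid stuck to your peeled retinas, and trust the images for now. Many beta blockers bind melanin, so a few flecks from that blazing band would give large, erratic counts, and decolorizing hides the evidence.

Next time, fix each whole eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, which firms the layers so the retina lifts off cleanly. Washout should be modest, but count the fixative and check retina against the images, since label could shift between layers. If you need unfixed tissue, try floating the retina off after a few minutes in room-temperature calcium- and magnesium-free saline, and count that bath.

Photograph each retina and score its pigment before solubilizing. Counts that rise with pigment would largely settle it, and a few albino rats should show agreement between methods.

If you can't get clean peels, quantify retina from the sections against calibrated standards, reading the inner retina to avoid choroidal spillover.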